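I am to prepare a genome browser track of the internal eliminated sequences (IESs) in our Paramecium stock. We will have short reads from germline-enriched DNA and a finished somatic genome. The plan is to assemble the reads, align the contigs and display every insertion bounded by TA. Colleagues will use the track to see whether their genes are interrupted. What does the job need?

I should expect a few percent of IESs to be missing, including pairs separated by one or a few retained nucleotides. These may align as one insertion that fails the TA filter, or vanish earlier during assembly or masking. I'll map the reads to the somatic genome and list pile-ups of alignment ends that lack calls. Then I'll follow a few dozen through the pipeline alongside simulated pairs and singles. If pairs merge and get rejected, I'll try splitting them into two TA-bounded deletions. The browser gets two tracks, one for assembly calls and one for read-only candidates.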